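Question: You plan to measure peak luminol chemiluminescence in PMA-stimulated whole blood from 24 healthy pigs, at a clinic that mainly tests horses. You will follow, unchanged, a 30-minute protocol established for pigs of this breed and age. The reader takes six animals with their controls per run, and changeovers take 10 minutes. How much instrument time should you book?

Model answer: The booking rests on a short, inherited observation period. Such periods understate capacity when the subjects respond more slowly than those used to set them. The clinic's horses would be a case in point: with about 0.9 µM PMA at 37.5 °C, their blood peaks at 50–60 minutes and needs at least 90 minutes of recording.

Here, however, the animals and conditions are those for which the protocol was established. Pig blood peaks at about 10–15 minutes, comfortably inside the window, so no extension is needed. Four 30-minute runs and three changeovers require 150 minutes. Book that, and draw each batch of blood shortly before its run.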